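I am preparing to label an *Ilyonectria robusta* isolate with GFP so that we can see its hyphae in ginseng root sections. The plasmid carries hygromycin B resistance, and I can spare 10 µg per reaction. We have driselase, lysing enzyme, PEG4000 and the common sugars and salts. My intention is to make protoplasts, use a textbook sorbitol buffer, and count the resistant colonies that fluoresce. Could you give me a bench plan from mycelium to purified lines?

Each colony you count comes from a protoplast that survives PEG, takes up DNA, rebuilds its wall and grows under selection. In *I. robusta*, hardly any complete that course when the buffer contains 200 g/L sorbitol or sucrose. The same weight of mannitol gives roughly 10–40 transformants per 10 µg of plasmid. Its lead over sorbitol probably reflects the sugar itself rather than osmotic strength. The first two steps are therefore the ones to follow most closely.

1. Make STC from 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0), with water to 1 L. Warm it as needed to dissolve the mannitol, and look out for crystals.
2. Prepare 40% PEG4000 in this STC. Almost no transformants appear with 20% or 60%.
3. Make TB3 recovery medium with 3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre.
4. Digest 72-hour mycelium for 2 hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in NaCl osmoticum.
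5. Filter out the debris, collect the protoplasts gently, and resuspend them in STC at 2 × 10⁷/mL.
6. Mix 200 µL with 10 µg plasmid, and leave on ice for 30 minutes. Carry a second tube without DNA through every remaining treatment.
7. Slowly add 1 mL of the PEG solution, and leave on ice for another 30 minutes.
8. Recover overnight at 20 °C in 5 mL TB3.
9. Embed in 20 mL TB3 containing 9 g/L agar and 10 µg/mL hygromycin B.
10. Subculture colonies on potato dextrose agar with 25 µg/mL hygromycin B, check their fluorescence, and purify them from single spores or hyphal tips.

Judge the run by resistant, fluorescent colonies against a clear no-DNA plate, since regrowth without selection is a poor guide. Set the sorbitol recipe aside and begin with mannitol.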